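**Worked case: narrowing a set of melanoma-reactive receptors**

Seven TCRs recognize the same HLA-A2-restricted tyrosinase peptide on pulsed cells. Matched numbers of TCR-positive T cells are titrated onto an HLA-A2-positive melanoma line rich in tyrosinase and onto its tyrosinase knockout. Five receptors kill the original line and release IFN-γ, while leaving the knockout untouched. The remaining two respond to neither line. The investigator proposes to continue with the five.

A rushed verdict can condemn good receptors when the target barely displays their epitope, whether through low antigen or cell background. That concern arises when no TCR against the epitope responds, and it calls for higher expression and an unrelated line.

In this case, five receptors with the same specificity recognize the melanoma in a tyrosinase-dependent manner. Presentation is thus established, and the two failures can be taken at face value. The investigator should set those two aside without building additional targets and proceed to rank the five by function.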